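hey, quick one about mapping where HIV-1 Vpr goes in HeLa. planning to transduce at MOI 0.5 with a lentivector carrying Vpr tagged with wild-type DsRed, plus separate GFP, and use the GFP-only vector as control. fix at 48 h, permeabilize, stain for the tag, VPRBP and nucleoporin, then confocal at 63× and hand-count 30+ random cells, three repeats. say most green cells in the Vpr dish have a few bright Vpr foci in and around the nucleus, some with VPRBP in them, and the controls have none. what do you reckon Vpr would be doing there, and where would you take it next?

The foci report the behaviour of the whole fusion protein, so the tag matters. Wild-type DsRed is an obligate tetramer with a strong tendency to aggregate, and Vpr also self-associates. Joining them allows cross-linked assemblies, which would look like a few bright bodies in and around the nucleus. An MOI of 0.5 limits expression but does not prevent tetramerization.

Neither check excludes this. The GFP-only cells contain no DsRed, so they would lack tag-positive foci either way. VPRBP binds Vpr and can be drawn into an aggregate, so its presence does not establish a functional site. Vpr can form nuclear foci of its own, but this construct cannot distinguish those from tag-driven clumps.

The likeliest reading is that the bright foci are substantially DsRed-driven assemblies trapping some VPRBP, and no Vpr function should be inferred from them yet. The next step is to repeat with HA- or FLAG-tagged Vpr, or untagged Vpr and a Vpr antibody, at comparable expression. A DsRed-only control is useful, although diffuse DsRed would not clear the fusion. If foci persist without DsRed and the construct still causes G2 arrest, testing their dependence on VPRBP and their overlap with γH2AX or 53BP1 becomes worthwhile.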